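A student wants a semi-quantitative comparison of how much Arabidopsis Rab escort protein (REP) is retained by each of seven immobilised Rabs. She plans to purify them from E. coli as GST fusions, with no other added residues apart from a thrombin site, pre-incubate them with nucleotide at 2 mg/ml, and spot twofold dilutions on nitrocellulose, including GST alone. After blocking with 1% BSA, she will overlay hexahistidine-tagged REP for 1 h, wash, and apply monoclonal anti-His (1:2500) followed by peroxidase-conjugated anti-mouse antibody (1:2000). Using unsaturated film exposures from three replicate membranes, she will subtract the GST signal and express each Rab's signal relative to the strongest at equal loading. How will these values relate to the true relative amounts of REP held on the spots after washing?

In an overlay assay, the immobilised Rab captures REP, the monoclonal antibody binds REP's hexahistidine tag, and the peroxidase-linked secondary antibody generates the signal. Every REP molecule carries the same tag and is detected with the same reagents, so the signal per retained REP should be similar whichever Rab holds it.

Direct recognition of the spotted proteins by anti-His would break that relationship, but it would require something resembling an exposed run of histidines. These fusions have no His tag, and neither GST, the thrombin site nor a typical Rab sequence supplies such a run. Any weak antibody sticking to the shared GST portion also appears in the GST-only spots and is subtracted, along with any REP bound to GST. Antibody cross-reaction is therefore very unlikely to distort the comparison.

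Comparing equal loadings on unsaturated exposures keeps the signal rising with the amount of bound REP. The dilution series shows where that response is approximately proportional, and the three membranes show how reproducible it is.

Her values should therefore be a fair, semi-quantitative reflection of the true relative amounts of REP held after washing. A Rab scoring 0.5 retains roughly half as much as the strongest, while one scoring near zero retains little detectable REP beyond that on GST alone. She can report the ranking and approximate ratios, treating differences within the replicate scatter as ties.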